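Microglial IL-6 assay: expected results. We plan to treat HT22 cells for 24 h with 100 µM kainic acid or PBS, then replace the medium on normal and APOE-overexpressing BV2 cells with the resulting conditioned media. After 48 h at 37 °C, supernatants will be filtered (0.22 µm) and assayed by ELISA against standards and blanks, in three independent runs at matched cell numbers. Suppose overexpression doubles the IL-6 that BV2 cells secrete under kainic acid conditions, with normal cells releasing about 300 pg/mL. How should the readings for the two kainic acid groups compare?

If I ended up with the wrong ratio despite good standards and blanks, I would look first at the conditioned medium. Any IL-6 released by HT22 cells travels with it, and the ELISA can't tell that from BV2 IL-6 because both lines are mouse. Both kainic acid groups would inherit the same background, giving 600 plus background against 300 plus background. That preserves the difference but shrinks the ratio.

How much would it take? A background of 300 pg/mL would reduce twofold to 1.5-fold, whereas 30 pg/mL would leave about 1.9-fold. HT22 is a neuronal line with little functional ionotropic glutamate receptor signalling, so I have no good reason to expect kainic acid to drive IL-6 output rivalling that of microglia. My rough expectation is tens of pg/mL or less. An aliquot of conditioned medium incubated without BV2 cells would measure it. Kainic acid carries over too, but equally to both groups, so it affects what I can call the stimulus without distorting this comparison.

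I would then look at filtration, which the standards bypass. A membrane could adsorb some IL-6, but protein in the medium should limit that, and a similar fractional loss from equal volumes cancels in the ratio. It would take a substantial fixed or unequal loss to mislead me, which is unlikely with identical low-binding filters.

I therefore expect the APOE-overexpressing group to read about twice as high as the normal group, roughly 600 versus 300 pg/mL, with any carried-over IL-6 bringing the ratio only slightly below two. I would dilute both as needed to sit within the standard curve, and the doubling should be plainly visible.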